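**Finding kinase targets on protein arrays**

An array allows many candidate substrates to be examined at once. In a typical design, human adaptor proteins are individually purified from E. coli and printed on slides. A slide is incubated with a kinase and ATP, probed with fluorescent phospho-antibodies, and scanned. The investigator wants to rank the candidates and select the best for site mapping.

Brightness alone cannot provide the ranking. Even proteins without kinase domains can leave E. coli phosphorylated on serine, threonine and tyrosine, so a bright spot may have carried its phosphate before printing. The frequency of this is not established, and each candidate needs its own baseline.

Print matching slides from the same protein preparations. Incubate them with the complete mixture, without kinase, without ATP and with inactive kinase. Scan below saturation and measure the protein in each spot, for example through its tag. Then calculate:

Score = (phospho-signal / protein) in the complete reaction − (phospho-signal / protein) without kinase.

Retain candidates with reproducible gains that depend on ATP and active enzyme. Treating slides with phosphatase cannot replace this comparison, because removal may be incomplete. Where a high baseline could conceal a gain, retest with gamma-labelled radioactive ATP, which shows only fresh incorporation.

When mapping a hit, analyse untreated material from the same preparation beside it, and attribute only new or increased sites to the kinase.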